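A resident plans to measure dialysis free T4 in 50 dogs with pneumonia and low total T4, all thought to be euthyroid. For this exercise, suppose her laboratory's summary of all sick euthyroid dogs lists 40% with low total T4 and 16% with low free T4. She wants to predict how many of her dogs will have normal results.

Question 1: Why is 84%, or 42 dogs, a poor prediction?

Answer: Its denominator includes dogs with normal total T4, which contribute hardly any low free T4 results. Use p = 1 − f/t, with f the fraction having low free T4 and t the fraction having low total T4. Here, 1 − 0.16/0.40 = 0.60, or 30 dogs. This assumes that low free T4 always accompanies low total T4 and that high values are rare.

Question 2: Could another hospital adopt her estimate?

Answer: It could not do so safely. The proportion runs from roughly 40% to nearly 100% and can change sharply with measurement conditions. The evidence is thin and mixed, and the cause is unsettled. Each hospital, including hers, should ask its laboratory for direct counts in similarly ill euthyroid dogs with low total T4.

Question 3: Are the dogs with low free T4 hypothyroid after all?

Answer: That does not follow, because illness can depress both measurements. She should look for normalisation after recovery, two to four weeks after discharge.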